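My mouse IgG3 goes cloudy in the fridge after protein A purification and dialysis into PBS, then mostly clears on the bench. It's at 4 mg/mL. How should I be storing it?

I'd dilute it to about 1 mg/mL, snap-freeze single-use aliquots and store them at -80 °C. Mouse IgG3 self-associates through its Fc and often precipitates reversibly in the cold, so your antibody is probably fine.

First warm it to 37 °C for 10 to 15 minutes, spin at 14,000 g for 5 minutes at room temperature, and measure the supernatant's A280 (about 1.4 for 1 mg/mL). Whatever stays insoluble is probably aggregate from the acid elution, so neutralize fractions immediately next time. Never spin or filter it cold, because you'll remove good antibody.

Before committing the batch, leave small samples in the fridge for two nights:

- Try 0.5 and 1 mg/mL in PBS, since dilution is the simplest fix.
- If you need 4 mg/mL, try PBS with NaCl raised to 0.3 to 0.5 M, which often improves solubility.
- If salt doesn't help, try Tris-buffered saline at pH 8 to 8.5, as the best pH varies by clone.

Use whichever stays clear, and check binding after one trial freeze and thaw. Thaw aliquots quickly at 37 °C and mix gently.

If it clouds in everything or dislikes freezing, keep a sterile-filtered working stock at room temperature for a week or two, adding 0.02% azide unless it's for live cells or animals. Dialyze the next batch at room temperature too.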